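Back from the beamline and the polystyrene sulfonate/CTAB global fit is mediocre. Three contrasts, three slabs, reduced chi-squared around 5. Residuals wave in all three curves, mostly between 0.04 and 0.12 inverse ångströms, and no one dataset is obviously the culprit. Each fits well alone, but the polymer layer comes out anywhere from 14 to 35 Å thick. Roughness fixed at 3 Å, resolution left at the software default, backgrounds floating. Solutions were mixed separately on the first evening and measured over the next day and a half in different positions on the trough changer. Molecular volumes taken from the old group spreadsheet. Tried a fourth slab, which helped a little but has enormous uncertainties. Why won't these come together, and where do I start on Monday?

Most likely the three samples weren't the same film. PSS/CTAB depends on mixing and can age for days, so separate solutions measured at different times may not share one structure. The 14 to 35 Å spread doesn't prove that, though, because single contrasts constrain thickness poorly.

The other main suspect is a wrong fixed input, which would also spread residuals across all three curves. On Monday, clear that first. Recalculate the volumes and scattering length densities, checking counterions and deuteration, and enter the instrument's real resolution, minding FWHM versus sigma. Let the D2O value and roughness vary, the latter over about 3 to 5 Å, since low surface tension increases capillary waves. Check each trough position's scale against any pure D2O runs.

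Then drop the fourth slab and keep the monolayer shared, but give each sample its own polymer volume fraction, followed by thickness if needed. If the waves vanish and the values track sample age, you have good evidence of ageing. Comparing early and late time slices tests that directly. If the waves persist, try a diffuse polymer profile.

Should the samples differ, report the shared monolayer with a range for the polymer layer, and check the kinetics by ellipsometry. Next beamtime, mix identically and stagger the preparations so that every contrast is measured at the same age.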